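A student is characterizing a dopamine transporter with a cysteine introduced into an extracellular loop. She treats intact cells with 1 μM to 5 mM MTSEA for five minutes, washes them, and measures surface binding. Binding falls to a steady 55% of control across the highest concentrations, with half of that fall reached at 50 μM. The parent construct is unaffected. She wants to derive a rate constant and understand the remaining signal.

Take the midpoint of the observed fall, 50 μM, as the concentration that modifies half the transporters. That reading would be unsafe for a cytoplasm-facing cysteine in cells, where poor reagent entry can mimic a partial effect and detergent must be titrated first. Her cysteine is extracellular and meets the bath directly, so no permeabilization is needed.

With reagent in excess at concentration C, the unmodified fraction U obeys dU/dt = −kCU. The modified fraction after time t is therefore 1 − exp(−kCt). If modification removes a fraction E of a transporter's binding signal, inhibition is I = E × [1 − exp(−kCt)].

At high C, the bracket approaches one, so the plateau gives E = 0.45. At the midpoint, exp(−kCt) = 1/2, which rearranges to k = ln(2)/(t × IC50). Her values give k = 0.693/(300 s × 0.000050 M), or about 46 M⁻¹ s⁻¹.

The unaffected parent ties the response to the introduced cysteine. She can report that modified transporters retain about 55% of their binding under these assay conditions, though this does not show that the residue contacts the ligand.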